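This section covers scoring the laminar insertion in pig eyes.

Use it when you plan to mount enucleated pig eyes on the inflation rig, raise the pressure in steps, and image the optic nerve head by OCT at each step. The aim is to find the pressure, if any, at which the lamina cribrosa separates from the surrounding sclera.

1. Treat dark peripheral gaps as candidates. In human glaucoma, conventional 1 µm swept-source OCT can show false ones across multiple slices. This is unproven in pig eyes, so begin with the same check.
2. Record two orthogonal polarization channels with balanced reference powers, so that both count equally.
3. Find the gap in |E1 + E2|² first, to avoid comparing different slices.
4. Inspect it in |E1|² + |E2|², because this polarization-independent image removes the false band.
5. Score separation only for persistent, unshadowed gaps. Log untested gaps as suspected, with birefringence artifact not excluded.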